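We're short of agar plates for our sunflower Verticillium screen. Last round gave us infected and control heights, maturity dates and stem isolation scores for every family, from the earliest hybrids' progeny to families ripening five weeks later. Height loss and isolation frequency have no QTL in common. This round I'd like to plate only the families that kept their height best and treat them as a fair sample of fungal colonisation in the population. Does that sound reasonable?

That sample could be biased, because maturity can connect traits that share no QTL. Using last round's family means, correlate control days to maturity with relative height (infected divided by control), and then with isolation frequency. Multiply the two coefficients to get the correlation expected through development.

For illustration, −0.5 and −0.6 give +0.3. Late families would then be more stunted but less colonised, and your best-looking families would overstate colonisation. Arabidopsis can behave this way, but sunflower's direction needs checking. To save plates, sample families randomly within early, middle and late groups, in proportion to group size.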